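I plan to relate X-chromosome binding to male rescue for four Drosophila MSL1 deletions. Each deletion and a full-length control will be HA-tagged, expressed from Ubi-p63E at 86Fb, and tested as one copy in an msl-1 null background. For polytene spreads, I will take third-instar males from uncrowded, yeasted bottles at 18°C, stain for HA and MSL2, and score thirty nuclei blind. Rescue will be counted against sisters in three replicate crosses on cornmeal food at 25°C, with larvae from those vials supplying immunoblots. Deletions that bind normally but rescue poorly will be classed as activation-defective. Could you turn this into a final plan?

Calling a deletion activation-defective requires that it be bound to the X in the males that fail to survive. As written, you would measure binding at 18°C and survival at 25°C. Cool, well-fed larvae give the best polytene chromosomes, and rearing them that way is harmless when the protein behaves alike at both temperatures. Deletion proteins may not. A shortened MSL1 could fold, assemble and spread along the X at 18°C yet partly fall off at 25°C, giving exactly the pattern you intend to read as defective activation. The immunoblots would reveal degradation at 25°C, but would miss a stable protein that no longer binds, and the full-length control has no reason to share that sensitivity. I cannot predict whether any of your four will do this, but the design would not tell you.

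The rest looks sound. The common landing site and single copy remove position and dosage differences, while full-length rescue tests both the promoter and the tag. The null background prevents endogenous MSL1 from recruiting a defective protein. Sisters are a fair denominator because they lack MSL2 and should tolerate the transgenes. Poorly rescued males may have fragile chromosomes, but males lacking dosage compensation generally die as late larvae or early pupae, so glands should be obtainable.

Keep the constructs, rescue counts and immunoblots as planned, and take the polytene males from the same crosses at 25°C on the same cornmeal food, using parallel uncrowded vials so that sampling does not distort adult counts. Stain for HA and MSL2 and score thirty nuclei blind per genotype, drawn from several larvae across the three crosses. The chromosomes will be somewhat thinner but should be adequate. Class a deletion as activation-defective only if its binding and abundance match full-length MSL1 at 25°C while its rescue remains poor.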